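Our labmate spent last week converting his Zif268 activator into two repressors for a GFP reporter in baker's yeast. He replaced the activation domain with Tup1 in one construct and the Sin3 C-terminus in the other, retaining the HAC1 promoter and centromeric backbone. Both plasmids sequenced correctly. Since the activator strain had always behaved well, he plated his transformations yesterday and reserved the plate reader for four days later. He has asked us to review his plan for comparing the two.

He should start rebuilding both fusions on TetR now, with four tet operators in the reporter promoter. On Zif268, either domain can leave colonies unpickable beyond a week, and his moderate expression offers no protection. The activator's health misled him, because a protein that silences genes at chance nine-base matches can probably do harm that an activator does not. With TetR's much longer operator, both domains allow normal growth and repress the reporter. The evidence is qualitative, so he should compare the plates directly and book measurements once colonies appear.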